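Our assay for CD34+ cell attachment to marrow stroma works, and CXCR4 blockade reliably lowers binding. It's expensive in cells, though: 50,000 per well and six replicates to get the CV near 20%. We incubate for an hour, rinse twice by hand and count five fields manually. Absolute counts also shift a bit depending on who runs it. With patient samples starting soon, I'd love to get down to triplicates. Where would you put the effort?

I'd put the effort into counting the whole well first, then standardizing the wash. Five fields sample little of an uneven stromal layer, and both field choice and hand rinsing vary by operator.

Label the CD34+ cells with 1 to 2 µM fresh calcein AM for 20 to 30 minutes, image whole wells before and after washing, and count with one fixed Fiji or CellProfiler routine. Each well then gives a percentage of its own input. Without a scanning stage, use 15 to 20 preset fields.

Wash with an electronic multichannel on its slowest setting, leaving about 50 µL behind in a 96-well plate. Use evenly confluent stroma of consistent age and skip edge wells. If operators still differ, try filling, sealing and inverting the plate.

Before patients arrive, have two people test 10,000, 20,000 and 50,000 cells, with and without CXCR4 blockade. Comparing five-field and whole-well counts from those images will show how much noise is sampling. Triplicates match your present precision if the well-to-well CV falls by about 30%, and at 10,000 per well would use a tenth of the cells. Include a frozen reference donor in each patient run to track drift.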